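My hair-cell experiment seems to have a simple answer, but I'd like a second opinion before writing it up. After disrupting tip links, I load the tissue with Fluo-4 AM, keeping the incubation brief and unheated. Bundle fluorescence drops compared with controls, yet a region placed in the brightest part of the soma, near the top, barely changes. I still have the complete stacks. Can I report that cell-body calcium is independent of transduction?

Not yet, because that bright region probably reports dye held inside organelles. Its fluorescence survives the loss of transduction, and brief room-temperature loading doesn't remove it. Reslice your stacks lengthwise and measure from halfway down each soma to just above its basal tip, keeping puncta out by the same rule in both groups. Normalize mean intensity to matched controls. Breaking tip links should roughly halve this cytosolic signal. That estimate comes from chick cochlea and the trapping is inferred, so confirm the pattern with top-to-bottom intensity profiles of your own.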